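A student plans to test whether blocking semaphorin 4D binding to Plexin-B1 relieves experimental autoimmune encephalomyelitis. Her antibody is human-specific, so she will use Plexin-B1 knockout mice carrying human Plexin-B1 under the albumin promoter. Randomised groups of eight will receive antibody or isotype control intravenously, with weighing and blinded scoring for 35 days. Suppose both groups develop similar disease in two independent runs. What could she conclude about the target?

For the antibody to relieve disease, human Plexin-B1 must be working on the cells where semaphorin 4D promotes it. One might wonder whether the human protein can substitute for the mouse one. The ligand and receptor are well conserved, so that is plausible, but only in cells that express the transgene.

The albumin promoter drives expression essentially in hepatocytes. The cells of interest in encephalomyelitis, including glia and other cells of the brain and spinal cord, will have neither mouse nor human Plexin-B1. Both groups are therefore already knockouts in the relevant tissue, and the antibody will mainly bind the liver. Similar disease is expected whether or not the pathway matters, and randomisation, blinding and repetition cannot change that.

She needs mice with human Plexin-B1 knocked into the native locus, with expression and signalling confirmed in the nervous system, or an antibody that blocks the mouse receptor in wild-type animals. From the present experiment, she can conclude nothing about whether blocking Plexin-B1 in the nervous system would relieve the disease.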